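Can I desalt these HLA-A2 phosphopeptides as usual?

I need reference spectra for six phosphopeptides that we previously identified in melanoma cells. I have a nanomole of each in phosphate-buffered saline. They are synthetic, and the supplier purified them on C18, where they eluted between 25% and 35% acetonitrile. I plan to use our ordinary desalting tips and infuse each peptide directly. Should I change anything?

A hasty answer would see "HLA phosphopeptides" and wrongly send you off to rebuild your cleanup. Your usual C18 tips are fine.

The trouble arises with scarce peptides immunopurified from lysates. There, hydrophilic peptides can run through C18, while detergents and polymers follow the rest into the spectrometer and suppress their signals. A hydrophilic interaction (HILIC) tip is then worth using.

Yours, however, are synthetic peptides already purified on C18. You know that they bind it, and they have never met lysis detergent. There is also no cellular DNA to digest, and without iron affinity enrichment you have no reason to esterify.

Wet the tip with acetonitrile and equilibrate it with 0.1% trifluoroacetic acid. Acidify an aliquot that fits the tip's capacity, load it, and wash out the salts with the same dilute acid. Rinse with 0.1% formic acid, then elute with 60% acetonitrile/0.1% formic acid. Infuse each peptide, confirm its expected precursor mass, and collect your fragment spectra.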